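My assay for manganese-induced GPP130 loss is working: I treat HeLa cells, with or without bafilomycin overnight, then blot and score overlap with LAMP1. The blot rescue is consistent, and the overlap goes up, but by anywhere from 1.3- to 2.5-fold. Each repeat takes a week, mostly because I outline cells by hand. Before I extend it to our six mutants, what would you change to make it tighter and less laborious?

I'd change the imaging inhibitor and automate the outlining.

1. Try 100 µM leupeptin plus 10 µg/mL each of E-64d and pepstatin A, keeping bafilomycin for blots. Bafilomycin itself shifts GPP130 into endosomes and impairs lysosomal delivery, which probably adds scatter. Compare both once, with and without manganese, at 4, 8 and 16 hours.
2. Segment with Cellpose or CellProfiler using DAPI and a whole-cell stain, validating against your existing outlines.
3. Measure the fraction of GPP130 inside LAMP1 masks, excluding the Golgi. Report differences, since small baselines make fold changes jumpy.
4. Use glass-bottom 96-well plates with fixed seeding density, fresh manganese and identical imaging settings. All six mutants then fit alongside wild type, and three independent plates give you your replicates.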